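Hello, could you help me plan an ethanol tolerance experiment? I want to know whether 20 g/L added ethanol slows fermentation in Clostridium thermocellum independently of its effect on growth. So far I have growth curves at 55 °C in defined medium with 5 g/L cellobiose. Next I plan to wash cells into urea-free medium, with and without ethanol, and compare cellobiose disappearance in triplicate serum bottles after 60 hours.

I would change the way you stop growth first. Even your ethanol-free bottles would probably quit after roughly 24 hours without urea, with about half the sugar untouched, which could hide an ethanol effect. Ammonium may be needed to activate enzymes that make pyruvate, although that is unproven. Use sulfur limitation.

**Prepare the medium.** Keep urea, phosphate, vitamins, trace metals and cellobiose at their normal levels. Omit sodium sulfate, supply any bulk magnesium or ammonium as chloride, and reduce cysteine tenfold to 0.01 g/L. Do not go to zero or use sulfide, another sulfur source. Degas with extra care.

**Set up the bottles.** Wash growing cells anaerobically and suspend them at OD600 0.6 to 0.7. Add complete-medium bottles, which should grow to about 2.5 to 3, and sulfur-limited bottles lacking cellobiose, where stored glycogen should yield almost no product.

**Find the arrest.** Read the OD frequently. It should roughly double and then flatten, and continued growth calls for checking sulfur carryover. Take the start of the plateau as time zero, add ethanol to the treatment bottles, and sample immediately and then about every 12 hours.

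**Correct for glucose.** This matters particularly for you, because glucose release is fast at 55 °C and increases with added ethanol. Cellobiose disappearance alone would flatter the treated cells. Fermented cellobiose equals moles consumed minus half the moles of glucose released. Measure glucose in both groups, along with acetate, ethanol and lactate, a major product when sulfur is short.

**Compare matching intervals.** Divide fermented cellobiose per liter by biomass concentration and interval length for rates, and divide each product by fermented cellobiose for yields. Activity fades quickly at your temperature, so a 60-hour average would blur the comparison.

Support for this recipe is narrow. Run a pilot to check that fermentation continues into day two, increase the sugar if little remains at arrest, and present your conclusions as applying to sulfur-limited cells.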